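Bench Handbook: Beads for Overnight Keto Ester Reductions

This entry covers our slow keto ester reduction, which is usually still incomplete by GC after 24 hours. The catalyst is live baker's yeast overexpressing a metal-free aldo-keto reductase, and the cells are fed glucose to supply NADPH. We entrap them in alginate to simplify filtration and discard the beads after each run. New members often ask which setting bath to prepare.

1. Prepare the usual 2% w/v calcium chloride. Zinc baths can improve sluggish, single-use reductions with Candida parapsilosis, whose zinc enzyme recycles its cofactor from isopropanol. Our reductase needs no zinc, and our cofactor supply requires working metabolism, which zinc could harm.
2. Drip in the cell and alginate slurry to make 1.5–2 mm beads, because small beads shorten diffusion paths.
3. Harden and rinse the beads, then start them with glucose so that NADPH is replenished.
4. Check conversion and enantiomeric excess before harvesting, since cell batches vary.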